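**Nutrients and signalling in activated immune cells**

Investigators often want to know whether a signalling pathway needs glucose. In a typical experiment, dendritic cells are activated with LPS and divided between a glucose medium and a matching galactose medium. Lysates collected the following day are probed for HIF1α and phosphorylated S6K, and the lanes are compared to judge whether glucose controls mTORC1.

The second medium still contains a sugar, and that changes the question being tested. Galactose restricts glycolysis, but these cells respire well enough in it to leave AMPK inactive and mTORC1 active. HIF1α disappears anyway, through a separate glucose requirement, so its loss cannot establish mTORC1 inhibition.

To test mTORC1, withdraw glucose without replacing it. Activate normally for 8 hours, wash, and compare 10 mM with 0–2 mM glucose for about 20 hours, using dialysed serum. In viable cells, look for weaker pS6K alongside stronger pACC, the marker of AMPK activity.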